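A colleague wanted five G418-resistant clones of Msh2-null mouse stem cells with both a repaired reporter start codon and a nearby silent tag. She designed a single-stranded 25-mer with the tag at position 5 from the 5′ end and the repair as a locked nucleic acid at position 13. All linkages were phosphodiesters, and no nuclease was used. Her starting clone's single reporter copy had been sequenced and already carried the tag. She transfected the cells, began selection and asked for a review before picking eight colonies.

Start by aligning the oligo with the reporter in the cells she actually transfected. The tag is already there, so position 5 matches the genome and position 13 is the only new change. Her ordinary backbone is appropriate.

Concern would arise if the oligo had to introduce the tag. The first six to eight nucleotides are apparently removed by an endonuclease after annealing, so a new substitution there is usually lost while the central one survives. That case calls for three phosphorothioate linkages immediately 3′ of the outer change. Here, the chromosome supplies the same base whether or not the oligo's 5′ arm survives. Protection has nothing to rescue, and she should continue as usual.

1. Confirm from the alignment that all other bases match and that the central substitution restores the start codon.
2. Keep the existing oligo, including its central locked nucleic acid. There is no need to reorder or compare backbones.
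3. Finish selection alongside cells that received no oligo. This control shows whether the drug is killing properly and whether spontaneous resistance contributes appreciably.
4. Count resistant colonies and divide by the number of cells plated, so that the yield can be compared with her usual single edits.
5. Pick the eight well-separated colonies as planned. With a clean control, nearly all should be correct, so this leaves a reasonable margin for losses during expansion.
6. Sequence across the start codon and tag, checking for unintended changes as with any edited clone.
7. Expand and freeze five verified clones, keeping the others as spares.

Her record should describe a single substitution in a tagged background. Finding the tag in every clone would say nothing about how well this oligo delivers two changes, because the cells inherited it. The experiment can go ahead as designed.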